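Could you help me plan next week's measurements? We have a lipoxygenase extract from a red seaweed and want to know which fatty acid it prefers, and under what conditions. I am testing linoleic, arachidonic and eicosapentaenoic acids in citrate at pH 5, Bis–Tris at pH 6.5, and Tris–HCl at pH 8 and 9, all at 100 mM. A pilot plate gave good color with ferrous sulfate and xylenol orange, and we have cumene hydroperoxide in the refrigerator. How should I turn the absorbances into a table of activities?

Run a separate standard curve in each of your four buffer solutions before comparing any activities. Your reagent contains so much acid that the sample buffer seems irrelevant, yet buffer and pH can shift its response as much as twofold. Within a buffer, the signal tends to rise with pH, so a common curve could make pH 9 beat pH 8 even if the enzyme has no preference.

1. Reserve some of each reaction buffer for its standards and blank, keeping the concentration identical. Do not substitute phosphate, since it binds iron.
2. On the day, make 2.0 mM ferrous sulfate, 0.29 mM xylenol orange and 440 mM perchloric acid in methanol/water (9:1). Stay below about 90 µM hydroperoxide. If the extract is weak, 110 mM acid gives several times the signal, but stay below about 20 µM and keep all four curves.
3. Include a no-enzyme control for every pairing of substrate and buffer. Combine 30 µL of each timed sample, control or standard with 150 µL of reagent. Measure at 570 nm after 15 minutes at room temperature.
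4. Fit the straight portion of each curve. Subtract the control from the sample and divide by the slope for that buffer and pH.
5. Correct for product identity. Relative to cumene hydroperoxide, expect roughly four-fifths of the signal from the linoleic product, a little less from the arachidonic product, and only about half from the eicosapentaenoic product. Ideally, use those products as your standards. Otherwise, measure each beside cumene under your conditions and multiply routine results by (cumene slope / product slope).
6. Test a known product concentration in every buffer, because the limited evidence on buffer effects concerns cumene hydroperoxide alone. Where the buffer transmits ultraviolet light, check the linoleic product at 234 nm with ε = 25,000 M⁻¹ cm⁻¹. Agreement away from pH 6 remains unconfirmed.

Finally, plot the corrected concentrations against time and enter the initial rates in your table.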